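Dear student,

D-serine cannot replace L-serine as a nutrient for yeast, which makes it an inviting control in lifespan experiments. Yet at high doses it also prolongs survival, for unknown reasons, so L-serine's benefit looks smaller when measured against it.

Mouse geneticists meet this when deleting Ift88 to remove cilia from muscle stem cells. Animals missing one copy can already regenerate muscle poorly, and using them as controls understates the harm of losing both. Each control delivers part of the effect. Now consider your plan.

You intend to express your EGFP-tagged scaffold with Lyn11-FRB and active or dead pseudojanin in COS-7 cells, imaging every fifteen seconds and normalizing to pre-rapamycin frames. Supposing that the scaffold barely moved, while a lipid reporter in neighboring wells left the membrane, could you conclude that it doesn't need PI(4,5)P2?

Your baseline has also received an intervention, which could use up the response. Like the D-serine or the missing copy, the anchor might narrow the gap, making a dependent scaffold look independent.

Lyn11-FRB alone can reduce membrane localization, though this is known for only one protein and is unexplained. Your dead-enzyme group shares any loss, and normalization conceals it. Please compare the unnormalized membrane share with and without anchor, matching expression, DNA and timing. Then check any negative result in anchor-free cells expressing constitutively active 5-phosphatase IV for about 14 hours, alongside inactive enzyme and scaffold alone.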